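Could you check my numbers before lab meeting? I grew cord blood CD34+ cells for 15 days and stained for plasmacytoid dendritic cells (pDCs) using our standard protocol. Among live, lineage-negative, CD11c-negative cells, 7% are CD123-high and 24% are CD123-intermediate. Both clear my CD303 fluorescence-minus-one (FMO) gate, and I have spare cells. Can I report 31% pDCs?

Restain first. The intermediate cells may bind antibody nonspecifically, probably through the Fc receptor CD64. This can survive conventional blocking, and an FMO misses it because it omits the antibody.

Compare your standard stain with one pretreated with purified human IgG plus TruStain FcX. Start with 2.5 µL each in 50 µL total, titrating the IgG. After 15 minutes at room temperature, stain without washing.

If intermediate staining collapses, count only CD123-high cells retaining CD303. Evidence comes from one culture protocol, so check any persisting signal by measuring CLEC4C mRNA in sorted cells.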